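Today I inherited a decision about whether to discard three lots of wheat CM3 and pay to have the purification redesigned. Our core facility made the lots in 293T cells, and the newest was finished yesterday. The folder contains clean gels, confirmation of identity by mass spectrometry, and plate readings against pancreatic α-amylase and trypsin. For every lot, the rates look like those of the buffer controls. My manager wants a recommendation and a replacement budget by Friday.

Flat readings like these arise either when an inhibitor is damaged or when it never inhibited the chosen enzyme. CM3 takes its family name, amylase–trypsin inhibitor, from grain-derived material. Made alone in human cells, it can lack both activities from the outset, as can CM3, CM1 and 0.19 from Pichia. Absent tetramer partners, tags, glycosylation or folding might be responsible. These plates therefore cannot justify disposal, and expensive replacements could look exactly the same.

The best-supported activity for 293T-derived CM3 is inhibition of α-glucosidase. Support is limited, so I will verify it with yesterday's lot before judging the others.

I need yeast α-glucosidase at roughly 0.1 U/mL in 100 mM phosphate, pH 6.8, tuned to give straight progress curves. I will remove or match any imidazole, Tris, glycerol and protective sugars, since those could pass for activity. Then I will hold 50 µL of enzyme with 50 µL of serially diluted CM3 at 37 °C for 10–15 minutes. The reaction starts with 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside, reduced in concentration if necessary to stay around or below Km. I will follow it at 405 nm for 20 minutes, subtract enzyme-free slopes, and compute I = 1 − (CM3 rate / matched-buffer rate).

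The assay is usable if inhibition rises with dose, acarbose inhibits, and the facility's mock purification does not. I can then choose a dose range and score each older lot as 100 × IC50(newest) / IC50(older). Should the curves stop short of 50%, I will take 100 × I(older) / I(newest) at a shared dose where the response is nearly proportional.

If the newest lot shows nothing, another source of α-glucosidase comes next. I will also request circular dichroism, because inhibition alone cannot settle folding. For now, my recommendation is to keep all three lots and defer the spending until these checks are done.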